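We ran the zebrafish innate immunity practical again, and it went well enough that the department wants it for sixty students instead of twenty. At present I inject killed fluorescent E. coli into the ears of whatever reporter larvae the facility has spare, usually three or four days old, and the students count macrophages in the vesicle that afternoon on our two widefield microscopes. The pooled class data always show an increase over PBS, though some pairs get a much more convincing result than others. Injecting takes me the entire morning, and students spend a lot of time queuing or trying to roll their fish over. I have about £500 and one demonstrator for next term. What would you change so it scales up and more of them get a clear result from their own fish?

I'd run three staggered groups of twenty and hand out fish already mounted, injected ear towards the objective, in 1% low-melting agarose. That ends the rolling. Give pairs ten minutes to capture images, then have them count on laptops.

Book a dedicated cross so all larvae are three days old. At four days, macrophages tend to gather around the vesicle and enter less readily, which may explain some weak counts. If you must use that age, check where they gather with your killed E. coli and include a fixed surrounding band in both groups.

Use one aliquoted bacterial batch. Line larvae up in agarose grooves for faster injection, timing batches so each is imaged after the same interval. Have your demonstrator reject infected ears without bacterial fluorescence and mount three infected and three PBS fish per dish.

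Two pairs can share each dish, counting blind, so you need about 90 larvae plus spares. Separate days are easier if timetabling allows. Spend the £500 on moulds, imaging dishes and the crosses.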